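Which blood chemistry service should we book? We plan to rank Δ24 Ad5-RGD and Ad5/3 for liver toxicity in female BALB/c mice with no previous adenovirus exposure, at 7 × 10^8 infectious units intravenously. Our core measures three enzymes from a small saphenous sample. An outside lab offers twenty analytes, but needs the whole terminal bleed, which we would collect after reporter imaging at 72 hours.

Best answer: Pre-existing antibodies often confound capsid comparisons, but your mice are unexposed. The bigger issue is that one service ties you to a single moment. When a treatment can do harm by two routes at different speeds, the traces of the faster one may be gone before the slower one appears, however many things you measure.

Here the fast route is probably the incoming capsids, which can kill Kupffer cells, the liver's macrophages, within an hour. The slow route is linked to viral gene expression in the liver. In BALB/c mice, your vectors can raise enzymes at 12 hours and leave them normal by 72, so the large panel could make both look harmless.

Book the core, and bleed every group, including vehicle, at about 12 hours and again at 48–72 hours. Ask for ALT, AST and LDH, since ALT alone may not separate capsids early. LDH gives a nonspecific indication of Kupffer cell death. Compare vectors at each time by one-way ANOVA with Tukey's test. Keep the late bleed, because labs' results are mixed and late injury can be severe with other vectors or strains. Check your own timing first with a pilot at 6, 12, 24, 48 and 72 hours.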